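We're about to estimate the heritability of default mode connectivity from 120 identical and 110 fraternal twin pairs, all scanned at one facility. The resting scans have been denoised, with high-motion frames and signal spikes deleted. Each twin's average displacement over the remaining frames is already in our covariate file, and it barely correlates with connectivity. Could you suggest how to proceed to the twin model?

Check frame loss before fitting anything. Your average omits the deleted movements, and twins who lose similar amounts could share artefacts that distort heritability.

Correlate every connection with deleted frame count, proportion retained and mean displacement. Build null distributions by shuffling each measure between whole pairs of the same zygosity. Aim for the conventional 95% or greater overlap between observed and null densities on all three. If any falls short, revisit denoising or exclude extreme cases, then retest. Prefer new denoising to numerous exclusions, and fit the twin model once these choices are fixed.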